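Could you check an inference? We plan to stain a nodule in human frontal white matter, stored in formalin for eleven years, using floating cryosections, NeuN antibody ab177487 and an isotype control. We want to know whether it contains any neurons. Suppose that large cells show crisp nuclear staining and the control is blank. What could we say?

You are relying on one binding site in heavily crosslinked material, where sites can become inaccessible and targets go unseen. That may be why ab177487 can miss almost all neurons after five years in formalin, while ab104224 at 1:5,000 can work after twenty. Storage can also dim NeuN, Iba1 and Nissl while darkening GFAP. Reports are mixed, so anyone comparing counts or intensities should check their own old blocks.

To mislead you, though, masking needs a conclusion that rests on missing or reduced signal. Yours would rest on signal that is present. Hidden sites might cost you many neurons, but cannot create stained ones. With that result, you could report that the nodule contains neurons, but ab104224 is likelier to stain tissue this old, and a blank with ab177487 would not exclude them.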